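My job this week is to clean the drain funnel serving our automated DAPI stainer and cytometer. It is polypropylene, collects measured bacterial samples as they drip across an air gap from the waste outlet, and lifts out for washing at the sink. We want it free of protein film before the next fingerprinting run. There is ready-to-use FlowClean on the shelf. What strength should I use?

Putting a digestive cleaner anywhere near a measurement makes me ask where its leftovers go. To bias a result, they have to reach material that hasn't yet been read. That is probably what happens in shared staining chambers, where neat or 10% FlowClean can distort fingerprints despite two rinses, and why the between-sample wash is diluted to 1%.

This funnel, though, only meets cells after their signals are recorded, and the air gap leaves no route back. The reason for diluting is absent. I'll take it to the sink, use the FlowClean as supplied for the time on the label, rinse it normally and put it back.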